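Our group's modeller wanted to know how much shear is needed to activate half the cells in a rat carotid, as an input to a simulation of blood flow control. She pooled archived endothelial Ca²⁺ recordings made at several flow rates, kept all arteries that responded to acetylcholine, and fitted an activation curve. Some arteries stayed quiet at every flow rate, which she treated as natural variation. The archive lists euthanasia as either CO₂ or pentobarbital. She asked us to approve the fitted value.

The value should wait until each artery is traced to its euthanasia product. Pentoject, unlike Euthatal, can shut down flow signalling in washed tissue that still passes an acetylcholine check. Including such arteries would make the simulated endothelium too insensitive.

She should recover the brands from facility records, plot responses by product, and refit using the CO₂ animals. A pentobarbital group belongs in the fit only once that product has given flow responses comparable to CO₂, since evidence across formulations is sparse. She should select by product, because simply deleting quiet arteries would introduce another bias.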